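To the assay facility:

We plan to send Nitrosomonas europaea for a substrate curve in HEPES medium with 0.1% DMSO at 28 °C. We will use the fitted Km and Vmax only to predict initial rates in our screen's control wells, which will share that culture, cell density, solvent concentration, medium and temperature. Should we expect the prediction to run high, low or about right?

Expect it to be about right. A baseline containing an additive does give me pause, since an active control can conceal part of an effect, as a supposedly neutral nature video does by causing some detachment in experiments meant to induce it. Indeed, 0.1% DMSO can lower both parameters by about 10% to a third without affecting growth. Reports are mixed, so anyone wanting uninhibited kinetics must check against solvent-free curves.

That error requires treating cells in solvent as though they were untreated. You are predicting wells with the same solvent, so any slowing belongs in your answer. We will run the curve to saturation as requested, fit it normally and label the values with their conditions.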